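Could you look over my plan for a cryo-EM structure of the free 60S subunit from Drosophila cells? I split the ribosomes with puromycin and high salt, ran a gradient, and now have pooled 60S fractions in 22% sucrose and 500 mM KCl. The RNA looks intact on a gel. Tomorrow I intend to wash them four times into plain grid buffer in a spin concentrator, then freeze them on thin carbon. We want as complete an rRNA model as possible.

A subunit map averages particles that have been exposed to a concentrator membrane and an air–water interface, so it records any damage along the way. Washing out sucrose improves contrast, but free subunits can then aggregate and lose order in their outer rRNA, even on carbon. I would drop the washes.

1. Dilute the pool once with five volumes of 10% sucrose, 20 mM KCl, 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. This gives 12% sucrose and 100 mM KCl.
2. Concentrate to about 2 µM.
3. Just before freezing, dilute tenfold into sucrose-free grid buffer, leaving 200 nM subunits in 1.2% sucrose.
4. Apply 4 µL to glow-discharged thin carbon at 4 °C, wait 40 seconds, blot and plunge.

Inspect the expansion segments separately, since even a 2 Å core can have a damaged periphery. If they are missing, repeat with more sucrose before calling them flexible. These amounts rest on limited experience with human 60S, so screen nearby concentrations for clumping and contrast with your fly material.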